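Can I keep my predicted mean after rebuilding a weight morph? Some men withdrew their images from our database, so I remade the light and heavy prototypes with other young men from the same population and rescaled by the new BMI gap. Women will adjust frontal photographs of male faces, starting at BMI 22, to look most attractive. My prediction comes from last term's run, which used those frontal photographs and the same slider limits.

Yes, keep it. The change that would call for a new prediction is a change of presentation, such as replacing frontal photographs with 3D models in front and half-profile views. That can raise the chosen BMI by about one and a half units and remove an apparent taste for slimmer faces. Your observers see frontal photographs in both runs. Building the prototypes from different, comparable men should move the optimum only slightly, and you have already rescaled the transform. Register last term's mean with its usual uncertainty and run the task.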